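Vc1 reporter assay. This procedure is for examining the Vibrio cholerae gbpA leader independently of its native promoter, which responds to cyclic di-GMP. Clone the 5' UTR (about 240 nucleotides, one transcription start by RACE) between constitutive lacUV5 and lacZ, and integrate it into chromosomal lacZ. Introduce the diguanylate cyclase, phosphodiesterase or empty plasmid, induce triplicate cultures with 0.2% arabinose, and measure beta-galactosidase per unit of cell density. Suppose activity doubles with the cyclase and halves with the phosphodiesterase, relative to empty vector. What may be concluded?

I start with what a lacZ fusion assumes. The method was developed in dispersed E. coli cultures, and it relies on transcription starting at the intended promoter, on that promoter ignoring the treatment, and on turbidity tracking biomass. I need to ask whether those hold for this leader in Vibrio cholerae.

Could the insert contain its own promoter? A stretch of 240 nucleotides has room for one, but to explain a fourfold span it would have to supply much of the transcription alongside a strong lacUV5 promoter, and also respond to cyclic di-GMP. A promoter that active should have produced a second, downstream start in RACE, and only one was found. The known responsive promoter lies upstream and has been removed, so I consider this unlikely.

Could the readout itself move? High cyclic di-GMP promotes matrix production and clumping, which can distort optical density. However, the density would have to be wrong by about twofold, which should mean obvious aggregates, and dispersing already planktonic cells could hardly explain the halving with the phosphodiesterase. Likewise, lacUV5 is largely independent of cAMP-CRP, arabinose is present in all cultures, and protein burden would not readily push activity in opposite directions with the two enzymes. A leaderless lacUV5-lacZ fusion would confirm this, and I would expect it to stay roughly flat.

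I would conclude that the gbpA leader is sufficient to confer positive regulation by cyclic di-GMP independently of the native promoter, over about a fourfold range under these conditions, most likely by acting after transcription initiation. That fits Vc1 being an on switch. The assay does not itself show direct binding or distinguish effects on termination, RNA stability and translation. Showing that a binding-pocket mutation abolishes the response would tie it to ligand recognition by the RNA.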